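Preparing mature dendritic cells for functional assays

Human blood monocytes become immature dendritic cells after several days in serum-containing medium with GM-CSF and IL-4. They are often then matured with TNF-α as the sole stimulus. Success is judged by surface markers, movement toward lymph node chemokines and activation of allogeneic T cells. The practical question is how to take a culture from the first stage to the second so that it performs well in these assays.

Wash out the IL-4 before adding TNF-α. Pellet all the cells, rinse them two or three times in ample cytokine-free RPMI, and culture for 48 hours in RPMI containing only 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Viability and dendritic identity persist throughout. Although IL-4 drives differentiation, it opposes this route of maturation, weakening CCR7 expression, chemotaxis and T cell stimulation. Even 1 ng/mL lowers CCR7, so partial medium replacement is unlikely to suffice. Evidence is limited, so confirm the benefit by splitting each donor's first culture.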